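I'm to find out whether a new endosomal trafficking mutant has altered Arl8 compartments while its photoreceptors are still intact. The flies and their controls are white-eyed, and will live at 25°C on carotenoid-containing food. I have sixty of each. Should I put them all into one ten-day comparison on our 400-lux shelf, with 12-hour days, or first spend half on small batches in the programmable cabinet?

The single comparison offers more replicates, but it stakes everything on one low level of stimulation. If a pathway falters only when traffic is heavy, measuring it precisely in quiet conditions will just give me a confident negative.

In photoreceptors, light probably sets much of that traffic through rhodopsin turnover. The early Arl8 phenotype of white-eyed mild crumbs mutants needs light, and even their controls form reliable rows only under bright days. My mutant might likewise look normal on the shelf, and I'd drop the gene for no good reason. That is only a suspicion, since some mutants show other endolysosomal defects in room light.

I'll take the small batches. My reference will be the crumbs schedule of 12 hours at 2,100–2,500 lux and 12 in darkness, which exposes that mutant's defect while sparing its retina for ten days. I can't assume such tolerance here, as some mutants suffer rhabdomere damage within four to ten days at 1,200–2,000 lux, even with dark nights.

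So I'll try about 400, 1,200 and 2,300 lux at the vials, for three and five days, always dissecting both genotypes six hours after lights-on. I'll check controls for Arl8 rows and mutants for intact rhabdomeres with phalloidin, shortening or dimming wherever damage appears. The remaining flies will get a condition that passes both checks.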